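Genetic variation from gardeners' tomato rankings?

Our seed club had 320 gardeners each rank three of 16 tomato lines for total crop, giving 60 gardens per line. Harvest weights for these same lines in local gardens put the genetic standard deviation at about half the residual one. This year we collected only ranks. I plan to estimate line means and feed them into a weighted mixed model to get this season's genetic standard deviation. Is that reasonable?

Compare your replication with the expected ratio of genetic to residual SD first. Yours is about 0.5, and below two, roughly 30 gardens per line are generally enough. With 60, your plan is fine.

This analysis runs low when the ratio is around two or higher and replicates are scarce. The strongest and weakest lines then win or lose almost without exception, their means have vast variances, and weighting effectively drops them. Such material can need more than 100 replicates. Your lines overlap enough to swap places regularly, which is what lets ranks measure the gaps.

Go ahead with a Thurstonian fit, using normal errors, unit residual variance and one line fixed at zero. Obtain covariances from the inverse observed information matrix and convert them to quasi-variances q. A gentle U in the plot of q against the means is ordinary. Then model the means by REML with an intercept, random line effects and weights 1/q. Take the square root of the line variance and report it in residual SD units.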